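Anyone mapping wheat genes would expect a line with a visibly shortened chromosome to lack the DNA from the lost end. The standard line 1AL6 nevertheless retains some of it, possibly moved elsewhere, and markers there are assigned to the wrong region. Repeating the test repeats the mistake. A stock's description is not a full inventory of its contents.

**Exercise**

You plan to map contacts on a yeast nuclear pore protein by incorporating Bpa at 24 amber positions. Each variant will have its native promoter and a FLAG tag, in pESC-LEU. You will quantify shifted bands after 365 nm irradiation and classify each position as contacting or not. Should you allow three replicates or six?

**Solution**

All the measurements rest on one stock, known mainly by its label. Replicates reduce random scatter, but leave untouched any bias from material that they share.

The vector stands where the wheat line stood, and its map is the incomplete description. The overlooked DNA lies beside the selection marker. In wheat, extra DNA is itself detected, whereas here it reportedly suppresses the signal. Six replicates could therefore give you more confidence in false "no contact" calls.

Choose the number after fixing the backbone. pESC-LEU has a leucine tRNA gene starting 463 nucleotides ahead of the LEU2 start codon, reported to greatly reduce Bpa incorporation. Neither the mechanism nor the exact size of the loss is established. Other LEU2 vectors need the same inspection.

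Check that HpaI and SfoI cut only in that gene, delete the intervening segment and religate. Sequence the junction and test growth without leucine. Pilot a known contact on this backbone, use its scatter to set the replication, and then build the remaining variants.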